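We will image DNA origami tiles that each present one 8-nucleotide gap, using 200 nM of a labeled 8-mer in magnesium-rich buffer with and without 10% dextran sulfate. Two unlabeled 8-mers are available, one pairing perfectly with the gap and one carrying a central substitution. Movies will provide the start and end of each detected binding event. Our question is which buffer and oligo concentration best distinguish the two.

Bound lifetime will be estimated anew for every combination of buffer, oligo and dose (0, 100, 200, 400 and 600 nM). We expect the perfect complement to reduce it appreciably, together with overall binding, despite the absence of a designed toehold. Carrying over the zero-dose lifetime would wrongly assign that entire loss to occupied gaps.

Survival curves will be fitted with one or two exponentials, and components averaged by population to obtain τ. For each series, we will regress 1/τ on dose and examine the residuals, since linearity is only a working assumption. A positive slope will indicate shortening without proving strand invasion.

Arrival frequency will be a separate outcome, checked at a higher frame rate because abbreviated events are easily overlooked. Each chamber will end with a washout and probe-only movie to quantify lost tiles. We will select the condition giving the greatest mismatched-to-matched contrast in localizations per tile, excluding poorly sampled tiles.

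The effect has not appeared uniformly across laboratories and may depend on crowding. Each buffer must therefore be checked independently, with an occupancy-only model used wherever τ is unchanged.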